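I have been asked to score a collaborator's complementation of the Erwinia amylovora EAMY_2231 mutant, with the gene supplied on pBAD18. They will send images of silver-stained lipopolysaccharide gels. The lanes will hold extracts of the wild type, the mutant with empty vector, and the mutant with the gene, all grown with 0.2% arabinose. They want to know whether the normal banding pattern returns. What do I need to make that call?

This gene and vector make me pause, because induction does hide rescue when the measurement is secreted exopolysaccharide. In minimal medium at a fixed harvest time, the uninduced plasmid restores secretion, while the induced one leaves it about where the mutant is. If they were sending supernatant measurements, I would need cultures grown without arabinose or glucose.

But I am scoring lipopolysaccharide bands, and for this very gene those recover with or without induction. Arabinose will not conceal the answer, so the induced samples are sufficient. I have no reason to request extra cultures or an overexpression check in the wild type for this question.

Their negative control is also the right one. An uninduced culture carrying the gene would recover its bands, whereas the empty-vector mutant shows the actual defect.

I will check that loading is comparable, locate the bands that distinguish wild type from mutant, and read the induced complemented lane against both. If it shows the wild-type pattern, I will report the banding defect as complemented.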